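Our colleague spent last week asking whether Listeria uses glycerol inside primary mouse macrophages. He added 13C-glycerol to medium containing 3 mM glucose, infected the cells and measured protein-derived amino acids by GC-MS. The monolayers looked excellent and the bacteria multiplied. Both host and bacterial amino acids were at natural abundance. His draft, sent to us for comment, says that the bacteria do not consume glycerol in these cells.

The draft should call this result uninformative, because an unlabelled host suggests that the tracer never arrived. In J774A.1 macrophages, even 2.5 mM glucose can eliminate labelling of both partners despite good cell health. That is not established for primary cells, so he should repeat with and without glucose. For the latter condition, he should grow cells normally, wash at infection and supply glucose-free medium containing 20 mM [U-13C3]glycerol and 2 mM glutamine. Stopping after about six hours limits harm to the host, which he should check by comparing viability between conditions.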